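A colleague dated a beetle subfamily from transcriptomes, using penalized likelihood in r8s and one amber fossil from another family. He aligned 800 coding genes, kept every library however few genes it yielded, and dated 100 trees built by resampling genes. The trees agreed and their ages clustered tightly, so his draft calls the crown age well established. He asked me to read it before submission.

Branch lengths come from transcripts that have been assembled, aligned and filtered, and all his replicates share those decisions. Different handling of outgroups or sparse libraries can change crown depth relative to calibrated depth, potentially moving the age by tens of percent on the same topology. Only rerunning will show whether it does here. He should compare nucleotide and codon-aware alignments, each requiring 15%, 50% and 80% of genes per library. Keeping the fossil and node-defining taxa fixed, he should redo branch lengths, smoothing and replicates, then report the spread as a sensitivity range.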